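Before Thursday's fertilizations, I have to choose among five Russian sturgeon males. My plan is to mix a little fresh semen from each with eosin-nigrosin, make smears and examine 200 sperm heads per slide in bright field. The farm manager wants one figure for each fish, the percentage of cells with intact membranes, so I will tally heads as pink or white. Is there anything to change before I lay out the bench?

Eosin on this species makes me pause, because two minutes in the plain dye swells the heads of fresh, unfixed sperm, and the tails come out faint. That matters when someone wants dimensions. If I were reporting head widths and tail lengths, I would use the full Spermac protocol and compare the sizes with unstained cells.

My tally has only two columns, though, pink and white. A cell with a damaged membrane takes up eosin, an intact one excludes it, and the nigrosin supplies a dark background against which I can see the difference. The score depends on dye uptake. No head size enters it, and I don't have to find the tip of any tail. Eosin-nigrosin remains suitable for this job.

I'll therefore use our usual mixing time, smear and dry the slides promptly, and count 200 cells from each male. White heads divided by all heads counted, multiplied by 100, gives the percentage the manager needs. I'm going ahead with eosin-nigrosin as planned.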